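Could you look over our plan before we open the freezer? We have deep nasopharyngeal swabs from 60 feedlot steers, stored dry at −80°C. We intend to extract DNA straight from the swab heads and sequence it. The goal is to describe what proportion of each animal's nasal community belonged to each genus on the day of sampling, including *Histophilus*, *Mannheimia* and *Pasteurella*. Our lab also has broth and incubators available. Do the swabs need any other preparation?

Direct extraction suits your question.

Incubation would be useful if you needed greater sequencing depth for particular respiratory bacteria. When dry-frozen calf swabs are grown in aerated brain heart infusion with glucose, *Histophilus somni* DNA in at least some positive swabs peaks at about 14 h, four hours after total 16S levels off. Someone seeking coverage of that species loses depth by stopping early.

You, however, want the proportions that were present in the animal. Bacteria grow at different rates in broth, so enrichment distorts those proportions whether it ends at 10 h or at 14 h. No choice of harvest time would give you back the original community.

Thaw each swab briefly and put it straight into lysis, using the same extraction protocol throughout. Carry unused swabs and a mock community through the process to reveal contamination and extraction bias. Report each genus as a fraction of the bacterial reads, after removing any host reads.

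Leave the broth on the shelf and extract all 60 swabs as planned.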